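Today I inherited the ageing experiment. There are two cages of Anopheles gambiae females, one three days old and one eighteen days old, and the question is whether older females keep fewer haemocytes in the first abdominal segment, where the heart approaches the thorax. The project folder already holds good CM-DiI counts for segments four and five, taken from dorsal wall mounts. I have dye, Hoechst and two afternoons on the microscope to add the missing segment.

The natural first move would be to make more dorsal wall mounts and look farther forward. But separating abdomen from thorax rips flight muscle, and ripped fibres pick up CM-DiI. Their fluorescence would cover some of the very cells I need. Tidying with forceps would only damage more fibres, and I cannot assume washing would help.

So these females stay in one piece. I will inject roughly 75 µM CM-DiI plus 0.75 mM Hoechst 33342 in PBS, making a tiny wound clear of segment one, and give them 20 minutes alive at 27°C. Then I will chill them, restrain them belly down without squeezing the thorax, move the wings and count straight through the dorsal cuticle between the segment's borders, checking for nuclei where I can.

Age could alter pigmentation or autofluorescence, so I must compare visibility between cages before believing a decline. Deep cells may elude me in both.

Afterwards I will dissect a few scored females, look for freshly glowing muscle and calculate intact minus dissected for each. That will show how large the loss is in my hands.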